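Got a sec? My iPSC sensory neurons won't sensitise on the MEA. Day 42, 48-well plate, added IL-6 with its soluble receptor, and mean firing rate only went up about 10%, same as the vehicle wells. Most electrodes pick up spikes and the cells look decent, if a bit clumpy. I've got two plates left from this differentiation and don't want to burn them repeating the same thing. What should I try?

I'd change the readout before spending another plate. My best bet is that spontaneous firing is missing the effect, since sensitised neurons often just respond more strongly to a stimulus. The 10% rise in both groups is probably from handling.

1. Reanalyse what you have. Compare each active electrode with its own baseline across the whole time course, keeping wells as your replicates, because a few busy clumps can dominate the mean.
2. Add a challenge and wait longer. Try a temperature step from 37 to 42 °C, or electrical stimulation just around threshold. Record at baseline and at 1, 24 and 48 hours, since IL-6 acts partly through new protein synthesis. Save capsaicin (100 nM to start) for last, as it desensitises and many iPSC lines respond weakly.
3. Check that the cytokine works. Treat spare cells or a few sacrificed wells for 15 to 30 minutes and stain for phospho-STAT3. Use fresh aliquots with carrier BSA, at about 50 ng/mL IL-6 and 100 to 200 ng/mL soluble receptor. No signal means a reagent or gp130 problem, whereas a clear neuronal signal points to the readout or maturity.
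4. Consider the culture's state. Day 42 is young for some protocols, and high NGF may leave little room for sensitisation. Try reducing it for three to five days beforehand.

I'd do the staining first, then split one plate into vehicle, IL-6 with receptor, and 10 µM forskolin as a positive control, each in normal and low NGF. That gives eight wells per group, which you should balance by baseline firing. Avoid feeding in the preceding 24 hours, and dose in small, prewarmed volumes.

If forskolin works and IL-6 doesn't despite good phospho-STAT3, use the last plate for oncostatin M or an inflammatory cocktail containing PGE2 and bradykinin. If nothing works, grow it on to day 56 to 70, provided the clumps stay attached.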